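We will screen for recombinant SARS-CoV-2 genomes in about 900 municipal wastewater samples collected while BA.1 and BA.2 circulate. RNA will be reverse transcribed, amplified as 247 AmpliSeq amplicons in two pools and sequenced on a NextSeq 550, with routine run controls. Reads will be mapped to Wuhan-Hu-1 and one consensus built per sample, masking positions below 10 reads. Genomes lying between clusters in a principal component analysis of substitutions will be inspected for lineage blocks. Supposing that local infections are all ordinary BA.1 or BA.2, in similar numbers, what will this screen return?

Let's start with what goes into one tube. A sewage sample pools virus from perhaps tens to thousands of infected people, so with both lineages equally common, most of our samples contain both. A consensus assumes one genome, and at each of the several dozen sites distinguishing BA.1 from BA.2, it simply reports whichever wins locally.

Would the same lineage win everywhere? At 90:10 with plenty of template, it usually would. At 55:45, an amplification bias of only about 1.2-fold reverses the vote, and a 2% efficiency difference over 20 cycles already gives about 1.5-fold. Lineage mutations under primers can do much more, and will flip the same amplicons in sample after sample.

Now we count molecules. Wastewater RNA is dilute and fragmented, so we might have roughly one to a few tens of usable templates per amplicon. With 20 templates, sampling alone gives a standard deviation of about 11 percentage points, comparable to or larger than the majority's lead. Our 10-read mask cannot help, because ten or a thousand reads can descend from one molecule. Each amplicon thus casts a largely separate vote. Since distinguishing sites cluster, especially in spike, a few flipped amplicons can look like a lineage block. PCR chimeras are minor by comparison, and clean run controls tell us nothing about a mixture that arrived in the sewage.

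So we should expect many intermediate genomes in the PCA, plausibly hundreds, some with convincing BA.1 and BA.2 blocks, even though no recombinant exists. Samples dominated by one lineage will sit near the parental clusters. We should instead analyse allele frequencies as lineage mixtures and look for reads linking both lineages' markers, above the chimera rate in a mixed-RNA control. Short amplicons will span few such pairs, so any candidate needs confirmation across its breakpoint from an independent extraction, ideally followed by a clinical genome.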